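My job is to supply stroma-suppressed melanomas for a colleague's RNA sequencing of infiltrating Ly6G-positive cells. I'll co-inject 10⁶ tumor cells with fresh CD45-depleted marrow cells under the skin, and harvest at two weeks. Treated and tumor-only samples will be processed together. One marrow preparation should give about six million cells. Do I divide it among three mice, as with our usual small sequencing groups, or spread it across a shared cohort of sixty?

Batch effects are the usual fear with sequencing, but processing both groups together keeps them from being confused with treatment.

The choice looks like one about replicates, yet dividing a fixed supply also sets the dose. It's tempting to concentrate scarce material to be sure of a response. That only works if the response grows with the amount, and with living cells it can run the other way.

Three mice would get two million cells each, or two per tumor cell. Sixty would get 10⁵ each, or one per ten. If the concentrated dose fails to suppress, I'll hand over normally growing tumors labelled "suppressed". My colleague could then miss the relevant changes, or attribute unrelated ones to tumor control.

And that is the direction in which fresh marrow stroma can behave: distinct suppression at one per ten, a little at equal numbers, none at two per tumor cell. I couldn't have reasoned that out, as the cause is unknown. Other groups' results are mixed, too, so it needs verifying in our mice.

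I'll go with the thinner spread, at 10⁵ per mouse, though I needn't use all sixty. First I'll compare ratios of 0, 0.1, 1 and 2 in about twelve mice apiece, pooling extra marrow for that pilot. The sequencing cohort can be the independent repeat of the best ratio, and I'll release samples only once their weights show suppression.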